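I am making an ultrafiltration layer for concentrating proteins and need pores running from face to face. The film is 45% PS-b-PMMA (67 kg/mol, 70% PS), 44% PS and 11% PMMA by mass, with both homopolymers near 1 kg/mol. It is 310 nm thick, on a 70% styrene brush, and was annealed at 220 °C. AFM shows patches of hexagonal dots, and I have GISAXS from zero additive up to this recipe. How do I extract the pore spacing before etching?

First establish whether any PMMA domains cross the film, because with this recipe they probably do not. A 70% styrene brush orients neat cylinders vertically, but more than half your film is very short homopolymer. Chain ends favor a hard wall, so those chains are thought to accumulate at the substrate. Lying cylinders let the PS matrix and its homopolymer cover the PS-rich brush, which offsets excluding the small amount of PMMA homopolymer.

Work through it this way.

1. Calculate total PS as (1 − h)f + hs, where h is the homopolymer mass fraction and f and s are the PS fractions of the copolymer and additive. You have 0.45 × 0.70 + 0.55 × 0.80, or about 0.76. That is well above the lamellar range, so consider cylinders or spheres.
2. Check loading. Your h of 0.55 should order well. Expect poor order below about 0.2 and disorder near 0.7 for PS-rich additions.
3. Locate the primary peak q* at low loading and follow it through the series. The brightest peak in the final film may be another reflection.
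4. Compare the dominant in-plane position with q*. A ratio near √3/2 indicates horizontal cylinders. Converting that peak with 2π/q overstates the period by about 15%, which looks deceptively like swelling.
5. Image a cross section all the way to the brush. Your dots cannot settle the matter, because spheres in PS-rich blends also look hexagonal from above.

Only if you see continuous upright cylinders should you quote a pore spacing, 4π/(√3q*). Otherwise, screen brush compositions using this exact blend before etching membranes. The substrate enrichment has been inferred rather than measured, and the evidence is too narrow to tell you which replacement brush will work.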